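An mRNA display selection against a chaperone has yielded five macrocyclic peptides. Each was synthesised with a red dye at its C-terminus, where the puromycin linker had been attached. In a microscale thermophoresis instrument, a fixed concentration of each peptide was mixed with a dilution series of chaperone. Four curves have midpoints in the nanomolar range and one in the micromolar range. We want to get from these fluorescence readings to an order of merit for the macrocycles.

Begin with what produces the signal.

1. The instrument sees only dye-bearing molecules. If free and bound conjugate give signals F0 and F1, with equal initial brightness, the reading is F = F0 + (F1 − F0)f, where f is the fraction bound.

2. Let R be total chaperone, L total conjugate and B complex. Mass action gives the conjugate's dissociation constant, Kc = (R − B)(L − B)/B.

3. Rearranging gives B² − SB + RL = 0, with S = R + L + Kc. The physical root yields f = [S − √(S² − 4RL)]/(2L). Fitting this determines Kc.

4. We want Ku, the constant for the unlabelled macrocycle. If dye and linker change the binding free energy by ΔΔG, then Kc = Ku × exp(ΔΔG/E), where the molar thermal energy E is about 2.5 kJ/mol at room temperature. A clash or conformational penalty of roughly 11 kJ/mol therefore costs about a hundredfold.

5. Ku and ΔΔG enter the curve only through Kc. A poor binder and an obstructed good binder can thus give identical data, however often the titration is repeated. The penalty can differ among peptides, so it need not cancel in a ranking.

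6. Surviving selection does not set ΔΔG to zero. It shows that binding was adequate with a chemically different attachment.

7. Another measurement is therefore essential. Make each macrocycle unlabelled and obtain Ku by surface plasmon resonance. Where affordable, also titrate a version labelled at the other end, if that end is available. Disagreement between conjugates well beyond replicate scatter points to interference.

8. Rank by Ku, and retain for routine assays a conjugate whose Kc lies within a few-fold of it. Reject the micromolar hit only if Ku is also weak.

This argument shows that the error can be large. Its frequency is not established, and step 7 reveals whether it affects these peptides.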